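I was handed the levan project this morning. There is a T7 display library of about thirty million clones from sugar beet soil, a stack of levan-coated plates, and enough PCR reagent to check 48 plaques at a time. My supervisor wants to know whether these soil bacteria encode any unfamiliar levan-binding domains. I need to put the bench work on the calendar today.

Most people would pan three times and pick plaques. But if each round nets only 15-fold, my one-in-thirty-million clone reaches roughly one in 9,000, and I will almost certainly miss it.

I need about 10%. Using odds of f/(1−f) for fraction f, rounds equal log(target odds / starting odds) / log(enrichment per round). At 10- to 15-fold, that means six or seven, so I'll reserve eight and keep every pool. That rate is poorly established, so I'll also track a known binder spiked into insertless phage.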